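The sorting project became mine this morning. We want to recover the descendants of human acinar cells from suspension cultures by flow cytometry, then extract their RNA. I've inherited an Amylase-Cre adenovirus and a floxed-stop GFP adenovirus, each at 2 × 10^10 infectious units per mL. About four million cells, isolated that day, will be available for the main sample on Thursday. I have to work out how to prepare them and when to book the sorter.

The sorter can only collect cells that made Cre, so my yield is largely decided on the first night. My instinct is to put cells and virus in the incubator, but acinar cells at 37°C start shutting down amylase, and the promoter on my vector will fade too. At 4°C they stay acinar and can still be transduced. I'll do the delivery in the refrigerator and let expression follow in the warmth. It needs the entire night, because three cold hours are unreliable.

On Thursday I'll rinse the clusters twice with PBS, letting them sink for five minutes per rinse. They can go undissociated into cold Advanced RPMI with antibiotics and no serum. For an MOI of 100, I need 100 × 4 million ÷ (2 × 10^10) mL, which is 20 µL of each stock. Then they sit at 4°C until morning.

On Friday I'll wash off the virus and transfer them to non-adherent dishes in medium with 5% fetal bovine serum, roughly 10 mL for every 100 µL of settled tissue. They go to 37°C, with fresh medium on alternate days. They'll look dark that morning, since almost no reporter is made in the cold.

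Wednesday is the fifth warm day, so that's my booking. I'll dissociate the clusters then and sort live, single, GFP-positive cells.

I'll need spare tissue for controls. Reporter-only cells will show leakiness and set my gate, while constitutive GFP virus will help separate failed delivery from a silent promoter. I'll also stain an early sample for acinar specificity, since amylase still disappears after rewarming.

Plated cells can approach 30% labelling, but the evidence is thin and suspension may differ. I'll run a warm overnight sample from this donor alongside before promising anyone a yield.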